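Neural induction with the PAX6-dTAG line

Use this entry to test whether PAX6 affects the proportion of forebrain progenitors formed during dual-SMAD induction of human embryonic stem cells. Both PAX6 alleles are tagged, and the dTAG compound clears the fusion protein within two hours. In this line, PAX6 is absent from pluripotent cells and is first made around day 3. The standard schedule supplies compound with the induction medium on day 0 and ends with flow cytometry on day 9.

Dosing must precede induction when a target is already in the cells, because remaining protein or its chromatin effects can shape the first response. Here PAX6 is first made about three days after compound arrives. There is nothing to deplete beforehand, so follow the standard schedule.

1. Add compound or matched DMSO with the induction medium on day 0. The degrader will then be waiting when PAX6 synthesis begins.
2. Replace medium and compound daily, because the cells will keep making new protein once the gene is active.
3. Treat untagged parental cells alongside, to reveal compound effects unrelated to PAX6.
4. Blot spare wells on days 3 and 6. PAX6 should accumulate with DMSO and stay depleted with compound, showing that degradation keeps pace with synthesis.
5. On day 9, stain for SOX2 and FOXG1 with a viability dye. Gate the markers together to distinguish forebrain progenitors from other neural cells.
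6. Compare treated and vehicle fractions across independent inductions, since efficiency varies between runs. With depletion confirmed, interpret the comparison as usual.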